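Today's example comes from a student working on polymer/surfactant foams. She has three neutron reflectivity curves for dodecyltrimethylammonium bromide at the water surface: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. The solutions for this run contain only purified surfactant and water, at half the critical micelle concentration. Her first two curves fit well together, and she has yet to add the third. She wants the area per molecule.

A hasty fit giving each curve its own structure would throw away the constraints she measured three contrasts to obtain. Thickness and volume fraction would trade against each other, and noise could pass for an isotope effect.

When would extra freedom be justified? Polyelectrolytes can hold bilayer patches beneath a surfactant monolayer, and their coverage may change with isotopic composition. In those films, two agreeing contrasts cannot vouch for a third. But look at her solutions. They contain no polymer and are well below the concentration at which micelles form. She has a simple monolayer, and the usual shared fit is appropriate.

First, she defines two layers, with chains toward the air and hydrated headgroups toward the water.

Second, she calculates each layer's scattering length density as Σφᵢρᵢ, multiplying each component's volume fraction by its own scattering length density. The component densities change with labeling, while the fractions stay the same.

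Third, she shares thicknesses, fractions and roughness across the curves. She also requires equal molar amounts of chains and headgroups, since they belong to the same molecules.

Fourth, she fits all three curves together, with an appropriate background for each, and inspects the residuals. If one curve misbehaves, she checks its normalization, solvent composition and sample cleanliness.

Fifth, she calculates the surface excess from the chain layer as Γ = φd/(N_A V). Here φ is the chain volume fraction, d is the layer thickness, N_A is Avogadro's number and V is the volume of one chain. She checks this against the air-contrast-matched data between 0.01 and 0.03 Å⁻¹, where the signal mainly measures the amount of surfactant.

Finally, she takes 1/(N_A Γ) as the area per molecule and reports that one value, with its uncertainty, for all three contrasts.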